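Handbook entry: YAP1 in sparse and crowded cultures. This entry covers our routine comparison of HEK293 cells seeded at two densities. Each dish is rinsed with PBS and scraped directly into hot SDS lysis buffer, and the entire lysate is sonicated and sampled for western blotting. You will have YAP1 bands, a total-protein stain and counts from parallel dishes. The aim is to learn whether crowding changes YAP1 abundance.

A quick comparison of equal volumes could mistake more cells for more YAP1 per cell.

1. Keep the usual lysis. YAP1 washout matters when extracts are separated from nuclei or chromatin. Here everything stays together, so DSP crosslinking is unnecessary.
2. Load equal cell equivalents and inspect the protein stain, because dish yields differ.
3. Quantify unsaturated bands as total YAP1, since whole lysates cannot show location.
4. If you later fractionate, check against immunofluorescence, because losses vary between labs. Reserve DSP for harsh chromatin washes or visibly nuclear YAP1 that blots as soluble.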